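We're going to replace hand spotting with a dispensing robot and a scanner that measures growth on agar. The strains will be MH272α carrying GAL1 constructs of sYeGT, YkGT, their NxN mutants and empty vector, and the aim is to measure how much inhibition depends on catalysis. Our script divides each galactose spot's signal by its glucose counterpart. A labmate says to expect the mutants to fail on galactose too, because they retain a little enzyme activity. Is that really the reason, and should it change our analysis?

Best answer: The mutants do fail on galactose, but leftover activity is only one possible explanation. In vitro, sYeGT NxN retains some UDP-sugar hydrolase activity, whereas YkGT NxN has almost none. Toxicity unrelated to catalysis or poor growth on the medium could also be responsible.

You can get your measurement whichever is true, provided you change the script. These wild-type constructs already reduce growth on glucose, where the mutants grow. Dividing by the glucose signal treats the very difference you want as a loading error, and the galactose signal offers no separation to replace it.

Equalize loading by bringing every source suspension to an A600 of 1.0. Have the robot dispense fivefold dilutions on both selective sugars, with wild type, mutant and vector sharing each plate. Scan after three days at 30 °C, or up to five if needed. Compare each spot with the vector at the same dilution on the same plate, and fix the strain or medium if the vector fails.

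Finally, compare protein levels after brief induction. If they are similar, report the wild-type deficit relative to NxN on glucose as catalysis-dependent inhibition.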